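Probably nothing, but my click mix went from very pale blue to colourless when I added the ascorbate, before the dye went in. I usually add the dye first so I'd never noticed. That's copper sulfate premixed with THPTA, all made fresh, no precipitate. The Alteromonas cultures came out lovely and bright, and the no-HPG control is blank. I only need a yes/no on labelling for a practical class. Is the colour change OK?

Yes, that's fine, and it's what should happen. Ascorbate reduces pale blue copper(II) to colourless copper(I), which is the form that catalyses the click reaction, and THPTA keeps it in solution. The dye normally hides the change. With bright Alteromonas and a blank no-HPG control, you have the yes/no result you need.

For the class, I'd keep your usual order, with the dye in first and ascorbate last, so the reaction starts when you're ready. Make the ascorbate fresh that day, have students add it just before use, and keep the tubes capped, because air gradually uses it up. If a dye-free mix turns blue again on standing, the copper has reoxidised and it's best to make a new batch.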